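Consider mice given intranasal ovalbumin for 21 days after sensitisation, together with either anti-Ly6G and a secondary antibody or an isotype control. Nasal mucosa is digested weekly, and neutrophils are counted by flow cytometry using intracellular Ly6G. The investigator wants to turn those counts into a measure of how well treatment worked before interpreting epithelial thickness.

Every nasal count sums Siglec-F+ and Siglec-F− neutrophils. If the former make up fraction f in controls, and the subsets lose fractions a and b respectively, pooled loss equals fa + (1 − f)b. With a hypothetical f of 0.4, losing all Siglec-F+ cells alone gives 40%, as does losing 40% of each. Totals therefore cannot identify what was tested.

Report both subsets at every harvest as 100 × (1 − mean treated count / mean matched control count). Prolonged treatment can make a exceed b, but evidence is sparse and conflicting, so measure both yourself.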